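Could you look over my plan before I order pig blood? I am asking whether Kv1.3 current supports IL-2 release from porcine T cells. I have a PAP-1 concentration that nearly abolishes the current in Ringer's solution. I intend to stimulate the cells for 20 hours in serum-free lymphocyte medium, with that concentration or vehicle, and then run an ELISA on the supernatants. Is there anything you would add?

Choose the dose by patching with PAP-1 that has been incubated in your lymphocyte medium. Even serum-free medium can weaken a blocker within minutes, so the Ringer's dose could give a false negative.

Prepare concentrations from that dose to a few tens of times higher. Test each fresh in Ringer's, after 15 minutes in warm medium, and after 20 hours with T cells. Apply them to voltage-clamped cells expressing Kv1.3, alongside drug-free medium. Percentage block is 100 × (1 − current with drug / current without drug).

Then measure IL-2 across doses reaching one that still blocks strongly at 20 hours, and check that inhibition tracks block in medium. Such losses are not well mapped across drugs, so keep your dose if it holds up.

If you go higher, confirm that the top dose spares secretion in a line with related channels but no Kv1.3. Add a second blocker, normalize to cell counts, and assay another secreted product. Without verified block, unchanged IL-2 leaves your question open.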